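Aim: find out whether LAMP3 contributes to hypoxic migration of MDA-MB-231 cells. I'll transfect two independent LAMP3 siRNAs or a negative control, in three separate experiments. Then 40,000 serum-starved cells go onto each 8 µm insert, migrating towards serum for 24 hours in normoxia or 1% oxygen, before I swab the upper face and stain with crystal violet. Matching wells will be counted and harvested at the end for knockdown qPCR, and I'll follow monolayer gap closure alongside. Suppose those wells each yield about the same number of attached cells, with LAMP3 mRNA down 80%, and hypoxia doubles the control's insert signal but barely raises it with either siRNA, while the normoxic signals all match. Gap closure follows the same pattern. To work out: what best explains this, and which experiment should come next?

Let's follow the 40,000 cells. Each can attach or die, stay on top or cross a pore, and then divide, detach or remain underneath to be stained. Our final signal reflects only the last group and any progeny, so we need to see whether the other routes could explain it.

The first exit is death. If cells lacking LAMP3 tolerated 1% oxygen badly, fewer would be available to cross. To erase a doubling, though, we would need to lose roughly half of them, specifically under hypoxia. Our matching wells yield about the same number of attached cells in every condition, and dead cells would mostly have floated off. An insert isn't identical to a well, but a loss that large confined to inserts is unlikely. The same counts argue against proliferation producing the difference.

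Next, cells cross, we swab away those left on top, and the rest take up dye. Some could fall into the lower chamber, or hypoxic cells could spread more and stain more heavily. Again we would need about a twofold effect that depends on both oxygen and LAMP3. MDA-MB-231 cells adhere well, and gap closure shows the same pattern without pores, swabbing or dye, so losses or staining at this stage are a poor explanation.

Finally, the siRNAs could be acting on another transcript. Two independent sequences giving the same result with 80% knockdown make that unlikely, and the matching normoxic signals argue against general toxicity.

Our best explanation is that LAMP3 is needed for most of the hypoxia-induced increase in migration, while basal movement tolerates this degree of knockdown. Next we should restore siRNA-resistant LAMP3 at near-endogenous levels, alongside empty vector, confirm the protein levels, and repeat the inserts at both oxygen tensions. Recovery of the hypoxic doubling would establish specificity and justify moving on to mechanism.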